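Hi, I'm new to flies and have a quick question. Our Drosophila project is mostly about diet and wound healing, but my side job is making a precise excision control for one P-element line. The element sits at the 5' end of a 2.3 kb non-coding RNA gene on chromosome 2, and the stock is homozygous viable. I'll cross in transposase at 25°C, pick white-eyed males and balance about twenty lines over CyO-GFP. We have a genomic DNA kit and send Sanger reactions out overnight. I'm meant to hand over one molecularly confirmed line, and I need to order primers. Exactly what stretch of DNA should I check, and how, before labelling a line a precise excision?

Loss of eye colour shows only that the white marker no longer works. White-eyed lines can carry internally deleted elements, small remnants, flanking deletions or a restored site. A P element duplicates 8 bp on insertion, so precise excision must leave one copy of that sequence and no element DNA. A gel exposes large remnants, but a footprint of a few bases requires sequencing.

The source of the DNA matters next. CyO carries its own uninterrupted copy of the locus. In a balanced fly, that copy can give a perfect band and a clean read while the excision chromosome fails to amplify. Homozygotes remove this ambiguity, and should be obtainable because the starting stock is homozygous viable. A deletion removing a primer site then gives no product and cannot pass as precise.

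The remaining issue is how the control could differ from the insertion stock despite a perfect junction. Excision breaks the chromosome, and clean restoration usually involves copying from the homologue present in the transposase-bearing male. Copying can extend a kilobase or more, importing that chromosome's variants into the promoter or transcript. This is a risk rather than a certainty, but a short read would miss it, and a non-coding RNA has no reading frame by which to judge changes harmless. With only 2.3 kb of gene, full coverage costs a few more overnight reactions.

Using homozygous, non-Curly, GFP-negative flies, amplify from 1 kb upstream of the insertion to 200 bp beyond the gene's 3' end, about 3.5 kb. Sequence correctly sized products across the insertion site, then one passing line throughout, with primers every 600 bp. Require one 8 bp target copy, no P sequence, and otherwise a match to the parental stock, sequenced on both sides of its element. That establishes precise excision with high confidence.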